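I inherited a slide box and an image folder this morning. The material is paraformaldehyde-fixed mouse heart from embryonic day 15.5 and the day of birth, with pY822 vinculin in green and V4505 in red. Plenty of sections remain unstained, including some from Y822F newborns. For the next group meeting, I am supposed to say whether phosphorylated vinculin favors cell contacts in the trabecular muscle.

I should map the green signal across entire myocytes without requiring red underneath it. V4505 misses the cytoplasmic puncta that make up most pY822 at these ages, possibly through a shape change in vinculin, though that remains conjecture. Keeping only double-positive pixels would push my answer toward contacts from the outset. I'll stain spare sections for pY822, alpha-actinin, and N-cadherin, take single confocal planes, subtract background, and divide average phospho-intensity at N-cadherin contacts by that in the cytoplasm. I'll trust the puncta if wild-type newborns have them and the mutants lack them.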